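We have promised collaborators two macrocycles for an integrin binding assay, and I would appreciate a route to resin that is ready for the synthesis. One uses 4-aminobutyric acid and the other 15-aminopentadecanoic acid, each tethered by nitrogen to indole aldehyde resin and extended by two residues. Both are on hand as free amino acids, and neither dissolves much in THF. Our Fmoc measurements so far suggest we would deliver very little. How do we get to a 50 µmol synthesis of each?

Form the resin-bound imine over a large excess of 3 Å molecular sieves in 3:2 acetic acid/methanol. This solvent lets you use the free amino acids, and with excess amine the acidity does not prevent loading. Trimethyl orthoformate may seem the more sensible water scavenger here, but expect only about a third as much attachment.

For each 150 mg of resin (about 0.12 mmol), proceed as follows.

1. Completely dissolve 20 equivalents of amino acid in 7.5 mL of glacial acetic acid.
2. Transfer it to a 50 mL polypropylene tube holding the resin, 5 g of sieve beads and 5 mL of anhydrous methanol. Shake the tube on its side at 37 °C for 18 hours.
3. Decant the resin suspension. Flush the sieves repeatedly with that supernatant to retrieve stragglers.
4. Add 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol to the suspension, and stir for 18 hours at room temperature. Keep it vented in a fume hood, as hydrogen and possibly HCN are released. Handle liquids as cyanide waste.
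5. Wash the resin with methanol until dust-free, and dry to constant weight.
6. Swell in DMF and treat with 3 equivalents of Fmoc-OSu and 9 of DIPEA for 2 hours. Wash with DMF, methanol and ample dichloromethane.
7. Protect the carboxyl using 2 equivalents of trityl chloride and 10 of DIPEA in dichloromethane for 18 hours, then wash and dry.
8. Treat a weighed sample with piperidine and read at 301 nm in a 1 cm cell. Loading in mmol/g is absorbance × mL × dilution / (7.8 × mg). You need 0.050/loading grams.
9. Before cyclizing, remove trityl with acetic acid/methanol/triisopropylsilane (80:15:5) for 1 hour.

Support for the threefold difference is slim, so assay both batches. Also warn your collaborators that the C4 compound will probably cyclize poorly however well it loads. Linkers longer than C6 are safer choices.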